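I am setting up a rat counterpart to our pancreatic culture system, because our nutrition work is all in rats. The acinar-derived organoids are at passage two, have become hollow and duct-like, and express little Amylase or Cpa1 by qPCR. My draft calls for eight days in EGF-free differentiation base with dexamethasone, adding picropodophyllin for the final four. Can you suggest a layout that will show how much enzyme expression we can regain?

Running the steroid throughout and finishing with the IGF1R inhibitor is the natural design, but it places both drugs where they are likely to hurt. In mouse organoids they act as early triggers, and the strong enzyme induction comes after their removal. Late dexamethasone reduces Amylase and Cpa1, while late picropodophyllin reduces at least Amylase.

Make your main arm 10 µM dexamethasone together with 0.2 µM picropodophyllin, fed on days 0 and 2. Switch completely to base lacking both on day 4, renew it on day 6, and harvest on day 8.

Transfer to rats is unproven, and four days may not be optimal. Run base alone and eight days of both drugs alongside, collecting RNA on days 0, 4 and 8. Add two arms that receive the early treatment and then just one drug during days 4–8.

For each enzyme, calculate ΔCt as target Ct minus reference Ct. The fold benefit of removing a drug is 2^(ΔCt of its add-back arm − ΔCt of the main arm), and values above one favor removal. Repeat across animals, expecting partial recovery at best. Do not rank schedules by Krt19 or Mki67, which can decline even when maturation is blunted.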